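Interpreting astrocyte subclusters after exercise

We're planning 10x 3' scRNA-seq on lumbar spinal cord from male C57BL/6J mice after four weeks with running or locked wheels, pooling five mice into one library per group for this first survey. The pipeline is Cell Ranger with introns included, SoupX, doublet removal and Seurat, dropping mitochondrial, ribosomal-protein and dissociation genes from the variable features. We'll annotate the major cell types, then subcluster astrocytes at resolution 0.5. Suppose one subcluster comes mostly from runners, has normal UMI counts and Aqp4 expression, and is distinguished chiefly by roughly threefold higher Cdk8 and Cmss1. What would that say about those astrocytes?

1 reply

You could build a tempting story from those two names, since Cdk8 regulates transcription through Mediator and Cmss1 encodes an RNA-binding protein. But astrocytes adapting to a month of running ought to shift some recognisable programme, such as glutamate handling or metabolism. When two functionally unrelated genes dominate, it is worth asking what their reads have in common.

Dying cells or empty droplets fit poorly with normal UMI counts and Aqp4. Doublets should bring along another lineage's markers, such as Plp1 or Cx3cr1. Dissociation stress would show Fos, Jun and heat-shock transcripts, which would still appear in a marker test even though you excluded them from the variable features.

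Mapping is harder to dismiss. In mouse, both Cdk8 and Cmss1 contain intronic sequence resembling ribosomal RNA. Some rRNA always gets into 10x libraries, and with introns included, those reads can be counted as expression of the host genes. Dropping ribosomal-protein genes does nothing about this, and SoupX will not reliably remove it, especially when the rRNA comes from the cell itself. A modest difference in lysis or handling could raise both genes together while leaving total counts and astrocyte identity intact. Because each group is one library, any such difference lines up perfectly with exercise, and pooling five mice does not separate the two.

So I would read that subcluster as ordinary astrocytes carrying more rRNA-derived reads, with no evidence yet of an exercise state. I am fairly confident, though the gene names alone cannot prove it. Check read coverage across the two loci, where narrow intronic pileups without a matching exonic increase would confirm the artefact. If you see that, drop both genes and their usual rRNA-associated companions (Gm42418, AY036118 and Lars2, where annotated) from the variable features and recluster. I would expect those cells to merge back into the other astrocytes, leaving the survey still useful for a first look.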